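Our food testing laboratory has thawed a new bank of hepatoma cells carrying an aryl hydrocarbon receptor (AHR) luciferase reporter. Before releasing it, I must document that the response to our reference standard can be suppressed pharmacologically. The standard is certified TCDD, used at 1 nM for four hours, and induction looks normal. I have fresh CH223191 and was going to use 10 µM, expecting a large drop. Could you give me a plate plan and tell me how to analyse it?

Use 10 µM CH223191 as you propose, and expect it to remove much of the induction.

That expectation would be unsafe for an agonist of unknown sensitivity. In short hepatoma reporter assays, 100 nM SU5416 tends to keep most of its signal with 10 µM antagonist present, although it acts through AHR. Concentration ratios overlook potency and ligand selectivity, so such compounds need individual calibration and a test in receptor-deficient cells. Not every lab sees the same resistance, so check it alongside TCDD should you ever work with SU5416. Your standard is 1 nM TCDD, the established positive control for this blockade, and the ordinary design is all you need.

1. Seed the cells evenly at your normal density and let them attach as usual.
2. Assign replicate wells to vehicle, 1 nM TCDD, 10 µM CH223191, and the combination. Spread the groups across the plate.
3. Match the final solvent concentration in every well. Add the antagonist just before the standard, and keep that timing constant. Follow your laboratory's dioxin handling and waste procedures.
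4. Incubate for four hours, then read luciferase within the instrument's linear range. Check viability in matching wells so that cell loss is not mistaken for inhibition.
5. Calculate the retained fraction as (combination − antagonist alone) / (agonist alone − vehicle). A value near zero means strong blockade, and a value near one means little blockade.
6. Repeat on separate days with independent cultures. Report the mean fraction and its confidence interval, counting each day as one replicate.
7. Release the bank if induction and inhibition meet your acceptance limits. If inhibition is weak, examine the stocks, dilutions and dosing, and then repeat the run.

The release record can state that the bank gives a TCDD response that is sensitive to CH223191.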